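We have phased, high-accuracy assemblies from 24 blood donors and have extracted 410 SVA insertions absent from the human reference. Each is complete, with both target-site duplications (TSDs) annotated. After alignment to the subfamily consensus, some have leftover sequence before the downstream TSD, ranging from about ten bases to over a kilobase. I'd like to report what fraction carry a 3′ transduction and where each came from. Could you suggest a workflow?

Those leftovers of about ten bases deserve attention. Real transductions can be as short as 9 bp, and the shortest are often just the parent element's TSD. A conventional 30 bp cutoff would discard them. Demanding a unique genomic hit would lose longer ones too, because the reference can contain siblings carrying the same segment.

1. Keep all non-SVA sequence between the element and its downstream TSD, except poly(A). Ignore isolated substitutions, which are common in tails. Leave repeats unmasked, and require neither an internal tail nor a second polyadenylation signal.

2. For segments too short to map, choose candidate parents by subfamily and shared variants. Align the whole insertion to each candidate with its flanks. Call a transduction when the extra bases match what immediately follows the parent's tail, beginning with the parent's TSD. This is distinct from the new insertion's own TSD. Label unmatched segments unresolved.

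3. Estimate chance exact matches as N/4^k, for N candidates and k bases. This is optimistic for A-rich segments, so also try unrelated SVA flanks to decide how short a match you can trust.

4. Map longer segments and examine every strong hit. Set aside hits followed by poly(A), or enclosed with an SVA in one TSD pair, as probable transduced copies. The origin lacks these features and is usually present in chimpanzee. Map composite segments in pieces, counting the insertion once.

5. Search upstream of each origin for a source SVA, in available references and your donors. Confirm it by finding its TSD within the segment. A clear origin is sufficient, since the source may be rare or lost.

6. Group insertions that share a segment and check that their origins agree.

Report the fraction both with and without the short calls, because their false-positive rate has not been established.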